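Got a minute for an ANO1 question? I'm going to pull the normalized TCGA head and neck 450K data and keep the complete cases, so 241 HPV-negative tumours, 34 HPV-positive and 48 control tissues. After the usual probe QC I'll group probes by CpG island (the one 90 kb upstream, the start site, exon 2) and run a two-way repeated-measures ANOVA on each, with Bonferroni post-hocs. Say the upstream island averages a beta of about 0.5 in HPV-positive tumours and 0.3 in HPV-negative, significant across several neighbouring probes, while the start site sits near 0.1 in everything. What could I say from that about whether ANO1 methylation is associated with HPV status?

You could say that ANO1 methylation is associated with HPV status in this cohort, in a region-specific way: the upstream island is more methylated in HPV-positive tumours, while the start site stays largely unmethylated in all groups.

A beta difference of 0.2 is well above ordinary array noise, and agreement across neighbouring probes makes a SNP or cross-hybridizing probe an unlikely explanation. The unequal group sizes aren't much of a worry either. Assuming a between-tumour standard deviation of roughly 0.2, the standard error of the difference is about 0.04, so your gap would be around five standard errors even with only 34 HPV-positive cases.

Report the difference with its confidence interval, and use the control tissues to show which tumour group has moved away from normal. Describe the site as an island 90 kb upstream, so that nobody reads it as promoter methylation. Whether HPV causes the difference, or whether it affects ANO1 expression, are separate questions that your association claim doesn't depend on.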